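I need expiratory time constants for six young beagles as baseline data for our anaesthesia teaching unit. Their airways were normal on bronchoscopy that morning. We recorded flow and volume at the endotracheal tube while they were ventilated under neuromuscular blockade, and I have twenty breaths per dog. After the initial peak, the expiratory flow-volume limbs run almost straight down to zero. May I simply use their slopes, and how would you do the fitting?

The standard approach is to read emptying from the flow-volume curve, and its weakness is that a period with little air movement barely shows, however long it lasts. That matters in awake dogs with severe bronchial collapse, which can push most of a breath out rapidly and then produce a separate, prolonged trickle that needs measuring against time.

Your beagles had normal airways and were paralysed, so neither collapse nor abdominal effort was present. Their straight limbs fit simple passive emptying, and the slopes will answer your question.

Check the flow zero and the cuff seal, then choose steady breaths. Plot expiratory flow against the volume remaining above the relaxed end-expiratory level. Fit a line to the straight portion, leaving out the initial valve-opening transient. The time constant is the reciprocal of the slope's magnitude, in seconds if you use litres and litres per second. Report each dog's median along with its tube size, because the value includes the resistance of the tube and expiratory circuit.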